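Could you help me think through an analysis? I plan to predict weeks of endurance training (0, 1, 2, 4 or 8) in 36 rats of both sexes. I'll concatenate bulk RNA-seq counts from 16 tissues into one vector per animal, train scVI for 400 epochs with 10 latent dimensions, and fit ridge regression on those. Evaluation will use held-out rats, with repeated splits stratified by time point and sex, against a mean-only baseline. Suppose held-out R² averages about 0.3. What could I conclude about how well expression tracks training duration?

The detail that stands out is that scVI will see at most 36 observations. It is designed to learn from thousands of cells, whereas each of your rats is a single example with potentially a few hundred thousand gene-by-tissue features. At the usual batch size of 128, all the animals fit in one batch, so 400 epochs amounts to only about 400 updates of a network with millions of weights.

That matters because ridge regression sees only what the ten latent dimensions preserve. scVI is never told about training duration, and may spend those dimensions on sex, dissection differences and individual noise. Concatenation also gives it one library size per rat, so differences in sequencing depth between tissues can look like biology. A strong response in muscle or heart could easily be diluted.

An R² of 0.3 would still suggest real predictive information, provided scVI is refitted within each training split and time points aren't confounded with processing batches. Your durations have a standard deviation of about 2.8 weeks, so the typical prediction error would be roughly 2.4 weeks, a modest gain over guessing the mean. That estimate will be noisy, and repeated splits reuse the same animals, so they don't provide independent replication.

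What you could not conclude is that expression tracks duration only weakly. The same score could come from a weak biological signal or from a strong one that the embedding mostly lost.

To distinguish these, normalise and log-transform each tissue separately, then run ridge directly on the genes and on principal components, both per tissue and combined. Use the same splits, keep feature selection and tuning inside the training data, and compare against labels permuted within sex. If these models do substantially better, scVI was the bottleneck. Until then, 0.3 describes this pipeline, and expression itself may track training considerably better.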